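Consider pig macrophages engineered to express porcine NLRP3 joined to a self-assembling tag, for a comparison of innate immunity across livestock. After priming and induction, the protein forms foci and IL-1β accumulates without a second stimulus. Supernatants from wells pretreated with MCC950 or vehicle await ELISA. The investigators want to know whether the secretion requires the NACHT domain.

Secretion reflects active NLRP3, and MCC950 lowers it by holding NACHT closed. Inhibition thus requires both NACHT dependence and an attainable closed state. Clustering probably undermines the latter, so 100 × treated/vehicle can remain near 100 for pretreated, wild-type protein. That value cannot establish bypass.

Test dependence separately by titrating oridonin, RRx-001, CY-09 and G5 at doses sparing a trimerized pyrin domain, and by mutating Walker A. Suppression by both approaches indicates NACHT signaling. This reasoning comes from sparse mouse pharmacology, so check porcine sensitivity against nigericin-stimulated untagged NLRP3.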